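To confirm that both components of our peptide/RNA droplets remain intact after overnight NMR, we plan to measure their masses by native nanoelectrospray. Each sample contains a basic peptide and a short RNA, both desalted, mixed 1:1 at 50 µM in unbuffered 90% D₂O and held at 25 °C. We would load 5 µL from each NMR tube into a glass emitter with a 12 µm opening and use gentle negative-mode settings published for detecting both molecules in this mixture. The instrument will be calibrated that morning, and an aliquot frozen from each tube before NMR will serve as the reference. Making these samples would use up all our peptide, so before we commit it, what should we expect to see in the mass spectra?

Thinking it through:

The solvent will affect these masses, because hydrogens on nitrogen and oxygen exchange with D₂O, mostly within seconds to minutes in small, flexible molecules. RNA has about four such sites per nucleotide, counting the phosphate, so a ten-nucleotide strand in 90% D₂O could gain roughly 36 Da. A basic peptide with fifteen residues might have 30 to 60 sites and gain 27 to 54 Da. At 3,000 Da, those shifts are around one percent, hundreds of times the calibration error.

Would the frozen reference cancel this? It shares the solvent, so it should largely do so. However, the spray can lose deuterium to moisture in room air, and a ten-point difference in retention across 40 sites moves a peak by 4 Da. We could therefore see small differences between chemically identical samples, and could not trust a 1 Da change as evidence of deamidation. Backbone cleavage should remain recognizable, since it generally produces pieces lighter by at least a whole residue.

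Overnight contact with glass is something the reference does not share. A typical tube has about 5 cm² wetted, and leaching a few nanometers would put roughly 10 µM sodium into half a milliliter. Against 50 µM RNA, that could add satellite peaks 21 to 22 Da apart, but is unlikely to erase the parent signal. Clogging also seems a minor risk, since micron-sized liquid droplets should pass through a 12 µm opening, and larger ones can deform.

These estimates tell us where peaks would fall, but will both molecules produce peaks at all? The published settings may have been developed in ordinary water. The two solvents are so alike that we would reasonably predict similar ionization, and only experimental results suggest otherwise. In negative mode, peptide signals tend to collapse at high D₂O content while RNA stays visible. Wide emitters and unbuffered samples like ours favor this. The signal may be scattered over many sodium adducts, although the mechanism is unsettled and the evidence for mixtures is thin.

We should therefore expect deuterium-shifted RNA and probably little or no peptide, in the references as well as the overnight samples. Its absence would say nothing about degradation. Before committing the stock, we should spray tiny matched portions in H₂O and 90% D₂O, recording both polarities. If positive mode retains the peptide, we can proceed, reading peptide there and RNA in negative mode. Each sample should immediately follow its reference, with deuterium included in the expected masses.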